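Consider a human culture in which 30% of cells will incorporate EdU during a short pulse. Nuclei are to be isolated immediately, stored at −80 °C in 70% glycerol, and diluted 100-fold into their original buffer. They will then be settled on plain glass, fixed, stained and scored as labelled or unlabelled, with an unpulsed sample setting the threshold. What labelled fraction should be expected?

Background staining might be mistaken for labelling, but the unpulsed sample accounts for it.

Stored specimens are standing in for fresh ones here, and restoring their buffer may leave some properties changed. Nuclei kept in this way can, for reasons unknown, stay about a quarter narrower and a third lower. That misleads whenever an answer depends on size, as in fitting a trap or comparing stiffness with fresh nuclei.

This answer, however, is a count of yes-or-no scores. EdU is covalently built into DNA, so a labelled nucleus remains labelled when it shrinks, and plain glass imposes no size cutoff. Expect about 30%, within sampling error. Score the thawed nuclei as usual, and report the fraction without adjustment.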